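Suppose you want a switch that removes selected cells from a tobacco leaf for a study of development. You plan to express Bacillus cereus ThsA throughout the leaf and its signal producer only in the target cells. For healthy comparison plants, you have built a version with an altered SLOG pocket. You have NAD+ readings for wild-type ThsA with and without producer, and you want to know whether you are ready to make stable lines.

Each NAD+ reading reflects a balance between what the leaf makes and what it consumes. Resting ThsA adds a little consumption, and stimulated ThsA adds a lot. Now, what keeps the resting enzyme quiet? Apparently the same SLOG domain that receives the signal. Alter its pocket and you may release the enzyme everywhere, so your supposedly healthy plants could be the ones that die.

Spend a week on transient expression first. Put the pocket variant into tobacco with no producer, beside wild type with no producer. Include empty vector, the catalytic mutant N112A and an always-active NADase. Read NAD+ at roughly 40 hours, verify similar protein amounts and score death on day five or six. If the variant pulls NAD+ below wild type, it is autoactive, even in green tissue. Call it signal-blind only if its resting activity is not raised and adding producer has no effect.

We know this behavior only from overexpression in Nicotiana benthamiana, and heightened sensitivity to plant metabolites could also explain it. That is why you test your own host. For lines lacking ThsA activity, use N112A.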